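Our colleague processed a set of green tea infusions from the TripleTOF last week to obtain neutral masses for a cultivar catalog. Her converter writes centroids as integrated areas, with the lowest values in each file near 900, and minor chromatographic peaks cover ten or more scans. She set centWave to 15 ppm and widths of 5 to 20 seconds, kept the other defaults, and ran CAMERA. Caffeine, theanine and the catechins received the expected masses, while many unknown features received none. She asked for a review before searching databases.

A hasty review would see the instrument name and the unannotated features, blame the prefilter, and send her back to repeat a sound analysis.

That diagnosis fits when real adducts and fragments have intensities below 100. The default `prefilter = c(3, 100)` then drops their traces, usually sparing the protonated ion, and CAMERA loses the second ion it needs to infer a mass. Centroided TripleTOF files can have just such values. What matters, though, is the number written in the file, and that depends on the centroiding software as well as the instrument. Her lowest values are near 900, and her minor peaks comfortably exceed three scans. The prefilter is not removing her companion ions, so her peak picking should stand.

The remaining work is the ordinary review of an annotation.

First, she should record the agreement between calculated and expected masses for her known compounds. Their correct assignments already show that related ions are being detected and grouped together.

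Second, for any unannotated feature important to the catalog, she should look for a co-eluting partner in the raw spectrum. If one exists, she can check whether it was picked, placed in another group, or left out of the adduct rules. A true pair split by `groupCorr` would justify a lower correlation cutoff.

Third, she should overlay the extracted ion chromatograms behind the masses she will report, since closely eluting tea constituents could be mistaken for ions of one compound. Any assignment with an outlying mass error deserves another look.

Fourth, she should keep the remaining features, labeled as possible [M+H]+ ions. Many features go unannotated in a normal run, and findMAIN can propose masses for lone ions if she is willing to verify more candidates.

She can proceed to the database search with her existing feature table.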